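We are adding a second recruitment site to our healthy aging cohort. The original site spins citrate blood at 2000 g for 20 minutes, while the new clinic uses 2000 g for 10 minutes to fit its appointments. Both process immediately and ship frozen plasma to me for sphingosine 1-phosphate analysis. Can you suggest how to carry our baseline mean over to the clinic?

Matching the force does not guarantee matching concentrations. The extra ten minutes can nudge S1P upward, with leakage from compressed erythrocytes an unproven explanation.

Have each site count residual platelets before freezing, as removal differs inexplicably between labs. Anticipate slightly lower clinic values only when both counts show depletion; platelet-rich plasma could read much higher instead. Because the rise is not seen everywhere, process portions of the same draws for both durations. Scale your baseline by the geometric mean of the 10-minute/20-minute ratios, giving its confidence interval.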